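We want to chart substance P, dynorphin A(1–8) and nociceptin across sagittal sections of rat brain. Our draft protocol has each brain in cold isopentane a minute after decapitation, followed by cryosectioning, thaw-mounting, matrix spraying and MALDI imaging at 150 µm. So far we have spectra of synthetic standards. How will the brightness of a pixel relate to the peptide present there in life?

Signal reflects surviving peptide: roughly, starting amount × fraction surviving dissection × fraction surviving slide preparation. Peptidases reduce the first fraction and, because freezing merely pauses them, probably the second. Losses differ regionally, distorting maps.

Protecting both fractions requires early, permanent inactivation. Therefore, put the fresh brain in a conductive heat stabilizer at 95 °C within one minute of decapitation, complete the structure-preserving cycle, and only then freeze it. Expect roughly two to six times more signal for many intact peptides, and detectable nociceptin. The accompanying slight flattening is tolerable at 150 µm.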